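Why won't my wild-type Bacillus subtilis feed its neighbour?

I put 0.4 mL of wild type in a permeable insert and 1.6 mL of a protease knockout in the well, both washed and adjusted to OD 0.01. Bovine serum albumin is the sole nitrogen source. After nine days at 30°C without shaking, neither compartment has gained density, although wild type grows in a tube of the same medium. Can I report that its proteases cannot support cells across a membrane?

That report would mistake a likely effect of your starting ratio for an inability to share nutrients. Only the wild type pays for protease, while the knockout can drain the released nitrogen through the membrane. With too little left to make more producers, both strains stall.

First, confirm that albumin really is the only usable nitrogen. The knockout alone should show little or no growth.

Second, count cells across both compartments. The non-producer fraction is f = DnVn / (DnVn + DpVp), with D for density, V for volume, n for knockout and p for wild type. Yours is 0.016 / (0.016 + 0.004) = 0.8. As rough, model-based guides for Bacillus, expect to lose a third of the yield at 0.1, most at 0.5, and nearly all above 0.75.

Third, and most important, put the wild type in the large well and the knockout in the insert. That gives f = 0.2, where both should grow.

Fourth, because swapping changes position as well as ratio, hold one layout fixed and adjust densities to cover several fractions at several albumin concentrations. Follow each to its own plateau, going beyond nine days if needed. Record total yield as summed density times volume, and knockout relative fitness as final fraction divided by initial fraction. Its share can rise while yield plunges.

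Fifth, place wild-type inserts over cell-free medium. Better growth there points to suppression by the knockout rather than dilution, which your tube cannot distinguish. Also repeat both pairings on glutamate, where both strains should grow in about three days. Flat readings need not mean death, since starved Bacillus sporulates.

The Bacillus evidence is narrow, and labs working on other organisms get mixed outcomes, including mixtures that catch up with or outyield pure producers. Let your own ratio series establish the threshold you report.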